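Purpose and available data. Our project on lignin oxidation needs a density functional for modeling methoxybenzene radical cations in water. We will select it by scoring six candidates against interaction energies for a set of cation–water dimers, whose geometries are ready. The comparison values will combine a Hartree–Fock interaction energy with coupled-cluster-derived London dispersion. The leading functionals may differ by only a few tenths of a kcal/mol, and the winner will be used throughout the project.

The choice of Hartree–Fock reference can move our HFLD comparison values by as much as the gap between functionals, so we fix it in advance. A spin-pure reference for everything is the obvious option, but it is unnecessary outside the dispersion calculation and tends to be less accurate for this class of dimer. It could make us select the wrong functional.

For each dimer, we will subtract the unrestricted Hartree–Fock (UHF) monomer energies, computed in the dimer basis, from the UHF dimer energy. To this we will add dispersion evaluated with quasi-restricted orbitals. We will not screen references with MP2, which can favor restricted orbitals where HFLD favors UHF.

The one trigger for revisiting this decision is strong spin contamination. Where ⟨S²⟩ of a dimer or isolated cation exceeds about 0.95, against the ideal 0.75, we will also calculate restricted open-shell and quasi-restricted totals. That boundary is approximate, and support for the default is narrow. DLPNO-CCSD(T) on a typical dimer and on disputed cases will show whether our values can separate the leading candidates.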